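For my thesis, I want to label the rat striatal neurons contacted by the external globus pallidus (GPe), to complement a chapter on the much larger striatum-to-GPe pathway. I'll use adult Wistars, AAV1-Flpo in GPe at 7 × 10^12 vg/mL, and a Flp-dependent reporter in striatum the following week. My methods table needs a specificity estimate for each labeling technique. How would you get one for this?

You have two opposing pathways feeding a single readout. Any such mixture is hard to divide by the sizes of its sources, because each contributes at its own unknown rate. It becomes tractable if you find somewhere that one source is scarce while the other carries on as normal.

Striosomes offer that. They contain GPe-projecting neurons at the same density as matrix does, but only about a fifth the density of GPe boutons. An estimate of retrograde AAV1 based on your larger pathway could be far too pessimistic: this protocol appears able to label mainly GPe recipients. The cause hasn't been identified, and labs report conflicting results, so measure it in your rats.

First confirm the bouton bias by labeling GPe axons separately. Give comparison animals 5% FluoroGold at the same site, allowing at least four days. Stain for mu-opioid receptor, count somata in striosomes and equal adjacent matrix areas within the reporter's spread, and compute matrix/(matrix + striosome) for each rat.

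Now treat every reporter-positive striosomal cell as retrograde. The retrograde share of counted cells is then at most (1 − viral fraction)/(1 − tracer fraction). Fractions of 0.95 and 0.50, for instance, would give 10%. Enter yours as a rough upper bound, stating that it assumes equal reporter performance in both compartments and similar retrograde sampling by AAV1 and FluoroGold.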